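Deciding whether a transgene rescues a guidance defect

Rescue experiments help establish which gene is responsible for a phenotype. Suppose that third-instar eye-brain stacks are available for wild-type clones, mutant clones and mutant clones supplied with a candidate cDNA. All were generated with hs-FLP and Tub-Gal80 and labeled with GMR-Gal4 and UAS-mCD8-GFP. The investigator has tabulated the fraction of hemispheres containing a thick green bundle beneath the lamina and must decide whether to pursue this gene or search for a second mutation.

That decision requires removing Bolwig's nerve from the scores. This larval optic nerve is expected to express GFP regardless of Tub-Gal80, giving even clone-free hemispheres one bundle through the stalk into the brain. Counting it pushes every group toward complete penetrance and can conceal a successful rescue.

In each stack, exclude the bundle that traverses the disc without originating there and terminates in the larval optic neuropil. Recalculate the fractions from axons traced to labeled disc cells, and only then judge rescue. Because the supporting evidence is slight, verify the labeling in each genotype without heat shock.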